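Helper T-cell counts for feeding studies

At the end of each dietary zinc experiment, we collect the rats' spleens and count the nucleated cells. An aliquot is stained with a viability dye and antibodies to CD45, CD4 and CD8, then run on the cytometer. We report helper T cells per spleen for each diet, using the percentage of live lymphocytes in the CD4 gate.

Events in this gate come from both T cells and marginal zone (MZ) B cells. In rats, unlike mice, most MZ B cells carry surface CD4.

1. Add CD3 and count only lymphocytes positive for both CD3 and CD4, because CD4 alone inflates the helper count.
2. Do not rely on a tighter CD4 gate, because nearly half of MZ B cells match T-cell brightness.
3. Count CD45RA-positive, HIS57-bright MZ cells separately, because a change in their numbers could otherwise pass for a dietary effect on T cells.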